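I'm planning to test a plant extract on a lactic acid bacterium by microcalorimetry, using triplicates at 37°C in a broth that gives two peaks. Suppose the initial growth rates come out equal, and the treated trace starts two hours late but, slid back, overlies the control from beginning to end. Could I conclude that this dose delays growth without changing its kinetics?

Best answer: You're right to ask, because equal values of a summary rate can hide unequal responses underneath. For that to happen, some component has to change while the summary stays still. With certain inhibitors, a later metabolic phase is transformed, or maximal rate and apparent nutrient affinity shift in compensating directions.

Either change would alter the curve's shape, whether at a later peak or where growth slows as nutrient runs out. In your supposed result, the entire traces coincide after a simple time shift. No phase responds differently, so the initial rate has nothing to conceal at your measurement's resolution.

Yes, the ordinary reading would hold. Report the initial rates with their replicate scatter, show the overlay, and describe a two-hour delay with no detectable change in subsequent growth kinetics.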